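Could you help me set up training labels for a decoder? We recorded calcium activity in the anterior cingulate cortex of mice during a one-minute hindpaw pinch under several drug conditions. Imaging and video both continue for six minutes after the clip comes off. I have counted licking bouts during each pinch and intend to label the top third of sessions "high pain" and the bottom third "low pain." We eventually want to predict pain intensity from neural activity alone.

Low licking counts arise in two ways: the mouse is barely bothered, or it is shaking its paw so much that it seldom licks. Your "low pain" class could therefore include your strongest responses, and the decoder would learn that error. Before training, time shaking alongside licking during each pinch, then score licking for five minutes after release. Label sessions with heavy shaking and lingering licking as high. Reserve low for normally moving mice that do little of either and settle promptly. This trade-off is thinly documented, so check it by plotting shaking against licking.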